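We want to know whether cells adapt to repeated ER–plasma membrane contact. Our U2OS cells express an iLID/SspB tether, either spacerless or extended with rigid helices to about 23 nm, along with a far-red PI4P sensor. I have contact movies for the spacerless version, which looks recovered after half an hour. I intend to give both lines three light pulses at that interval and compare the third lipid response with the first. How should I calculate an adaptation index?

Establish the interval separately for the extended tether first, or leftover contacts could masquerade as adaptation. Sharing a photoswitch does not mean sharing a recovery time. Longer rigid spacers build larger contacts sooner, release them more slowly and leave a higher plateau, so your later pulses would probably hit cells that are still tethered.

Give each line one identical pulse at matched expression. Follow recovery with non-activating wavelengths until contact area, segmented from the plasma membrane partner, stops changing. Fit A(t) = P + (A_peak − P)exp(−k_off·t) with P unconstrained. Calculate the half-time, ln2/k_off, and the fraction left over, (P − A₀)/(A_peak − A₀), using the prestimulus area A₀.

Five half-times removes about 97% of the decaying component, but that only brings you to P. Check that area has actually returned to A₀ before each pulse. If it has, divide the third lipid response by the first.

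If it has not, use the spacerless tether for repeated stimulation and restrict the extended one to single pulses. The residual may eventually clear, but only a longer recording can show that.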